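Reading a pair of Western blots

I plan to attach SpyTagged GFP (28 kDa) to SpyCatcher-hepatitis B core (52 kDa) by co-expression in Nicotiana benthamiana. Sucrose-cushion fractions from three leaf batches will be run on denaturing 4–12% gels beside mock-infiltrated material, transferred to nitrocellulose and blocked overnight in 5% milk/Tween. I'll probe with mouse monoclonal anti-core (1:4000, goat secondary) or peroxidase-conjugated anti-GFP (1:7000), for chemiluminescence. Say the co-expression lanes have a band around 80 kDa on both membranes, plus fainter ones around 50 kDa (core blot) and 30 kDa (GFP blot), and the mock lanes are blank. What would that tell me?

The telling detail is that the 80 kDa band survives a denaturing gel and carries both epitopes. Its size matches 52 plus 28 kDa, and the SpyTag–SpyCatcher isopeptide bond withstands SDS, whereas a loosely associated pair would separate.

Could the antibodies be recognising leaf proteins? Rubisco's large subunit does run near 50 kDa, but it would also be in the mock lanes, which are blank. To mimic the conjugate, a host protein would have to appear only on co-expression, bind two unrelated antibodies and happen to run at the predicted size. The anti-GFP is directly conjugated, so a shared secondary cannot explain it either. Cross-reaction is not a credible explanation.

The blots tell you that GFP has coupled covalently to SpyCatcher-core in the leaves, and its recovery in the cushion fractions is consistent with display on particles. The fainter bands near 50 and 30 kDa fit some unmodified core subunits and a little uncoupled GFP. Coupling has worked well, though it has not filled every site.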